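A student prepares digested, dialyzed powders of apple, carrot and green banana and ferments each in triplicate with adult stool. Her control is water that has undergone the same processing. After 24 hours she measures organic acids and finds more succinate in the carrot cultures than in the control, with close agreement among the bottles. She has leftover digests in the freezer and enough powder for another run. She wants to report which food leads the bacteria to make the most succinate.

**Question 1. Has she shown that the bacteria made succinate from carrot?**

She has not. Acids contained in a food or freed during digestion can remain after lengthy dialysis and enter the culture. The water control contains no carrot, so it cannot reveal this contribution. Imagine a bottle that drops from 5 mM to 3.5 mM while the control stays at 0.5 mM. It finishes 3 mM ahead despite a net loss of 1.5 mM. Agreement among bottles offers no protection, because each would inherit the same amount from the digest.

**Question 2. How should she conduct and analyze the next run?**

Above all, she must sample every bottle, controls included, right after inoculation, then promptly centrifuge the samples and freeze the liquid. Apple, carrot and banana each require their own baseline, compared with the control separately for every acid. She should also sample at around 5, 10 and 16 hours, because succinate and formate may accumulate and then be used up.

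For each bottle and time, she subtracts the initial concentration from the current one. She then calculates:

Food effect = mean change with food − mean change with water.

She reports this with its replicate uncertainty and the initial concentrations, describing it as a balance of production and consumption. Comparing final values alone is acceptable if the initial gaps prove negligible relative to that effect.

**Question 3. Can she rescue the run she has already finished?**

She can estimate its baselines by assaying the leftover digests:

Initial concentration = digest concentration × digest volume fraction + medium contribution + inoculum contribution.

In the new run, the same sum should agree with her measured baselines. Newly prepared digest would give a less dependable estimate. If no estimate were possible, she should present final concentrations without a production ranking and explain that their source is unresolved. She cannot look up a correction, because evidence on acid retention is sparse and its cause is unsettled.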